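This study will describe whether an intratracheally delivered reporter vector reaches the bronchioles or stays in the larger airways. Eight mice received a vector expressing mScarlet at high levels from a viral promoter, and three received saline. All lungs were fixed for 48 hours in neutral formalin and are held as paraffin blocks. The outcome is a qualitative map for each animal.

Native fluorescence will be examined first, because highly expressed mScarlet can outlast processing and make routine two-day immunostaining unnecessary. Sections will be warmed to 60°C until the wax melts, passed through 3-minute baths (xylene twice, 95% ethanol, 75% ethanol, water) and mounted in aqueous DAPI antifade. Heat retrieval will be omitted because it may erase the signal. Positive cells must clearly outshine saline controls at matched widefield exposures.

Since retention is inconsistent across laboratories, one known positive will be verified by adjacent-section immunostaining, as will every weak or blank sample.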